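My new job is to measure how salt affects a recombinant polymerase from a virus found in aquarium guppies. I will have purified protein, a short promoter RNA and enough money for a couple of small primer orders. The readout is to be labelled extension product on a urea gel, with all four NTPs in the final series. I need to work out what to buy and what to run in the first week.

Ordinarily I would buy a three-match primer, see a band in a partial mix and move on, but that wouldn't show that it works with all four NTPs. Tilapia Lake Virus polymerase extends an uncapped three-match primer weakly with ATP and UTP, and undetectably with CTP present, while a two-match primer works either way. CTP crowding out the longer primer is plausible, though unproven. I have only one pair's repeated, qualitative bands to go on, and I can't assume that the guppy virus enzyme follows suit.

So I will buy both overlaps. I need a partial mix lacking the nucleotide that pairs at the active site's +1 position, in which both primers can still extend and pick up label. Each primer goes into that mix, that mix with increasing doses of the absent nucleotide, and the full mix, all on one gel. I must add up all the extended product, because a short band might just have grown. If both hold up, either goes into the salt series. If the three-match primer alone drops out, I will use two matches.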